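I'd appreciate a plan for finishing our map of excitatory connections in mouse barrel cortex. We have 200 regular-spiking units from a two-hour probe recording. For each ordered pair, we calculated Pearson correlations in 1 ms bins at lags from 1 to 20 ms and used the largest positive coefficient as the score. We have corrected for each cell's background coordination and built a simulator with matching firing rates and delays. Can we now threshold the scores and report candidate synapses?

A hasty verdict that your top ranks need purging of anticorrelated pairs would be mistaken. That problem arises with mutual information and transfer entropy, which grow whether a spike predicts firing or silence. Their highest values can include many negatively correlated, mostly unconnected pairs, so those scores need splitting by sign before interpretation.

You scored each pair by its largest positive coefficient, so predicted silence earns it nothing. Your fine lag scan also addresses the risk of reading a real synapse at a delay where it looks negative. Ordinary thresholding is appropriate.

Run simulated recordings of the same duration through your exact analysis, including the search across all twenty lags, since picking a maximum raises chance scores. At each cutoff, calculate precision as the number of true connections selected divided by all pairs selected. Choose a cutoff that meets your goal, such as 80%, confirm it on fresh simulations, and apply it to the barrel cortex data. Report the selected pairs and their peak lags as candidates, because shared input can also produce peaks.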